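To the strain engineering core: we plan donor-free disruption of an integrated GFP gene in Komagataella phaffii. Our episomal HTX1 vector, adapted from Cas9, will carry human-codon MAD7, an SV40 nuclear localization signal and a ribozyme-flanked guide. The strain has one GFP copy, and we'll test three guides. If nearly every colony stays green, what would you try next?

Spare GFP copies masking an edit would be the usual worry, but your strain has only one.

We would look at what the three attempts have in common, which is a set of fittings chosen for another protein. These need not work with a new partner, and when one fails, every variant built on it fails too. All your guides rely on MAD7 joined to SV40, so good guides could be discarded with the bad.

In K. phaffii that fusion is usually close to inactive as an editor, despite SV40's success with Cas9. The reason is unknown. Ask us to put the host's Set7 signal in its place, on an exact human-codon sequence already validated with Set7. A fresh optimization may perform much worse. We would pilot the pair on GUT1, scoring 40–70 colonies on glycerol and sequencing several, and then retest your three guides in the rebuilt vector.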